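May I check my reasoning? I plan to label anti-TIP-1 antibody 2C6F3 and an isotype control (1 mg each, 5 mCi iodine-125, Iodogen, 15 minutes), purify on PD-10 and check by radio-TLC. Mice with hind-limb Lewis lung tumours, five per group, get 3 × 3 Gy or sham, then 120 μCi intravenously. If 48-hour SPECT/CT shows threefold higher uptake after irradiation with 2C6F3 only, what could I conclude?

Iodogen oxidises iodide so that it labels tyrosines, and radio-TLC tells you that the iodine is attached, though not whether the antibody still binds. Could labelling have damaged the binding site? At 5 mCi per milligram you have roughly one iodine per three antibodies at most, which is light labelling. Besides, damage would make 2C6F3 behave more like the isotype control, shrinking your difference. Leakier irradiated vessels should raise uptake of both antibodies, so they don't explain it either. If the threefold rise is consistent across mice, you can conclude that irradiation increases specific 2C6F3 binding in these tumours, supporting a rise in accessible TIP-1 that you can image at 48 hours.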